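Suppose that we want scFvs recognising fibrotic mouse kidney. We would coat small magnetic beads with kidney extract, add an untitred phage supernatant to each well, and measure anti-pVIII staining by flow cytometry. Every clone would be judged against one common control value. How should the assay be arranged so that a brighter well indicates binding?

Anti-pVIII labels phage however they reach a bead, so fluorescence is roughly F = S + B(t), where S is specific signal and B is background at titre t. With t unknown, a common cutoff requires nearly constant B.

On rabbit atheroma-extract beads, spinning before the antibody makes B rise at high titre, while staining first holds it low across 10^8 to 10^10 pfu/mL.

For kidney, therefore, begin by adding 1 µg/mL anti-pVIII directly for one hour at room temperature, then spin, wash once in PBS and add secondary. Verify that scFv-free phage read flat over that range, then select clones at twice their average.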